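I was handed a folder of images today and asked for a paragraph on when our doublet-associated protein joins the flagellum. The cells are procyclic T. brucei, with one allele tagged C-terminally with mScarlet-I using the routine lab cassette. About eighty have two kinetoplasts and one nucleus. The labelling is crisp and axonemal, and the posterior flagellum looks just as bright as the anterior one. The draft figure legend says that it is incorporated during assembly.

What would I see if the protein really came late? I might see exactly this. Tagging the C terminus can flatten the old flagellum's advantage and still give crisp axonemal labelling. Our cassette swaps out the 3′ untranslated region, so regulation could have changed, or the tag could be loosening an interaction that holds the protein back. I don't know how likely that is, since the precedent is narrow, but another eighty cells would share the same defect.

What I need is an N-terminal mScarlet-I line with the gene's own 3′ end preserved. For each line, I'll subtract background, divide intensity by length, and plot posterior (new) over anterior (old) against the new flagellum's length. If both sit near one, the legend can stay. If only the N-terminal ratios are low, I'll suspect late addition and ask for antibody staining of wild-type cells, because that tag could mislead too.

For today, I'll write: "The C-terminal fusion enters growing axonemes. Tagging may shift incorporation, so the native protein could be added later."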